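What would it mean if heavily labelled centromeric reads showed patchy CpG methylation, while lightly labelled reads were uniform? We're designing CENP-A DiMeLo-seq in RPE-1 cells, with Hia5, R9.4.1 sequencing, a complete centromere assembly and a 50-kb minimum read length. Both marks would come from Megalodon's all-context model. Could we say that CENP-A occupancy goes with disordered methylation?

Best answer: You would be sorting molecules by the dose of something that also perturbs your readout. If an extra mark makes a signal harder to classify, probably by pushing it beyond what the software recognises, then the most heavily marked molecules get the most wrong calls. Scattered wrong calls look like biological disorder.

Here the dose is 6mA and the readout is CpG state. Even uniformly methylated DNA could look patchier as labelling increases, so that result wouldn't establish your claim. Nor could you correct it with an offset, because the net direction of the error is unknown.

The weakness belongs to the caller: with 6mA present on R9.4.1 reads, Megalodon's joint model gives much poorer CpG calls, while hidden Markov models remain accurate even when they ignore adenine methylation. Use Nanopolish or nanoHiMe, keeping only log-likelihood ratios at or beyond ±1.5. Closely spaced CpGs share one call, so count each group once when scoring patchiness. Rank the reads using separate 6mA calls in windows of about 50 bp, match them by read identifier, and see whether the association remains.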